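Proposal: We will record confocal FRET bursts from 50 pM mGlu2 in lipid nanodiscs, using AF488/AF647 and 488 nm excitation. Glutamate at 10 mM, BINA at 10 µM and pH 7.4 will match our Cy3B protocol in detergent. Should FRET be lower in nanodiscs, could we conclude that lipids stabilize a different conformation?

Review: The illumination changes while a concentrated additive stays. Bystander molecules can register differently between measurements, and their contribution gets reported as biology. In fecal NMR, uneven background, probably macromolecular, can similarly fake metabolite differences. Here BINA could hide bursts and add donor counts, lowering FRET without any help from lipids.

The conclusion would therefore be unsafe. BINA raises background at 488 nm, probably by fluorescing. Please start at 1 µM, which in detergent with saturating glutamate keeps AF488 bursts distinguishable and reorientation complete. Saturation in nanodiscs needs checking, so compare both doses on a green-excited reorientation sensor in discs. Subtract matched protein-free blanks, and compare state populations, since raw efficiencies also depend on the dyes.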